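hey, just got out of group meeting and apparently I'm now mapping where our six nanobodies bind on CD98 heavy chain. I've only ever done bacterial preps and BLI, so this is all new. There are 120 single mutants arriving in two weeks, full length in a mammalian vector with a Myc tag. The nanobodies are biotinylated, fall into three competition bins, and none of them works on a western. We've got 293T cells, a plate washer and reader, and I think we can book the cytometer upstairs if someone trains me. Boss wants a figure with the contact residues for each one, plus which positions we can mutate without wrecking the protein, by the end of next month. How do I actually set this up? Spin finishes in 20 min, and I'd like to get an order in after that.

I'd transfect the mutants into 293T cells in 96-well plates and measure binding by flow, since your nanobodies probably need folded protein. Book training today.

Order streptavidin-PE, Alexa Fluor 647 anti-Myc, a violet viability dye, transfection reagent, culture and V-bottom plates, and a conformational anti-CD98hc antibody. Check that Myc is C-terminal, because that end is outside. Also, 293T cells have plenty of their own human CD98hc. If your target is human, get CHO-K1 cells instead and confirm that they don't stain.

Before the mutants arrive, titrate each nanobody on wild-type and mock transfections, from about 0.1 to 300 nM, and choose a concentration near half-maximal binding. Use 100 ng DNA per well, detach with EDTA at 24 to 48 hours, and stain for 30 to 60 minutes on ice, washing before streptavidin. Screen twice, with wild type and mock on every plate.

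Subtract background, divide by Myc and normalize to wild type. Candidate contacts fall below about 30% for one nanobody or bin while other bins stay above 70%. Losing all three bins suggests misfolding. Positions retaining surface expression and all binding are provisionally tolerant, pending a functional test. Confirm hits by titration and clustering on the structure, and label them "residues required for binding."

If the cytometer falls through, use a cell ELISA with streptavidin-HRP and TMB, washing gently by hand. An ELISA on detergent lysates would suit your plate washer, but may pass mutants that bind poorly in the membrane, so you'd still need to confirm on cells before calling a position safe to mutate.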